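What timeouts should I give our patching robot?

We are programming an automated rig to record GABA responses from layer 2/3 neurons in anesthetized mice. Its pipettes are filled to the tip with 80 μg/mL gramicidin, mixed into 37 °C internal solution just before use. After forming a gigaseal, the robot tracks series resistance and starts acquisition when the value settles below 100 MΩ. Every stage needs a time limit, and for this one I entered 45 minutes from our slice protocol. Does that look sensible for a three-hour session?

Set that timeout to 10 minutes from gigaseal, and have the robot withdraw for a new pipette if resistance still exceeds 100 MΩ. Warm, fresh gramicidin at your concentration opens usable patches in living cortex within about that time, and the stragglers reportedly never become usable. Your slice setting would therefore waste 35 minutes on each failure. Don't let a gentle downward slope reset the clock. This limit rests on limited bench experience, so save every resistance trace. If good patches only just make it, let a few slow ones run longer to check.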